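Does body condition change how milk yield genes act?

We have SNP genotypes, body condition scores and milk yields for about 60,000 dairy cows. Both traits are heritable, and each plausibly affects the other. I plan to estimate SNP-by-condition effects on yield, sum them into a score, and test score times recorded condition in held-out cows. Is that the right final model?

Best answer: Multiply by a polygenic score for condition, keep recorded condition as a main effect, and test both directions.

If yield actually modifies genetic effects on condition, your condition records contain g×yield, where g is a genetic value. Your scan picks up g, so your product contains roughly g²×yield and predicts yield automatically. Held-out cows and robust standard errors leave that bias intact.

Remove close relatives, since the method assumes unrelated animals, standardize both traits, and split 80:20. In the larger set, fit yield ~ SNP + condition + SNP×condition and condition ~ SNP, with covariates. In the smaller set, build standardized scores S_add and S_int from the first scan's SNP and interaction weights, and S_cond from the second. Confirm that S_cond predicts condition, then test the product in:

yield ~ S_add + condition + S_int + S_int×S_cond + covariates

Redo everything with the traits exchanged, correcting for two tests. A signal in just one direction supports it if the other test had reasonable power, though it doesn't establish causation. Support is mainly from simulation, so check false positives and power by simulating traits on your cows' genotypes.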